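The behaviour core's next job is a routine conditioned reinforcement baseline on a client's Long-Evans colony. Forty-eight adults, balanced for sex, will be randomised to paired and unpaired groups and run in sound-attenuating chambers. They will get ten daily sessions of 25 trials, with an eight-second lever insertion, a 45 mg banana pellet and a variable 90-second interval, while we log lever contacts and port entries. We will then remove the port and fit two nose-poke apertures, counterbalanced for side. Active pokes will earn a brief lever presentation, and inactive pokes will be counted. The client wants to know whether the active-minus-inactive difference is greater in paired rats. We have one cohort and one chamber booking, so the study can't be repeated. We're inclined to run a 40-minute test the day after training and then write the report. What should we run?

With only one cohort, we need to know whether anything could make the comparison uninterpretable. A moving lever can be mildly reinforcing in itself, so rats might favour the active aperture without having learned anything about food. But the unpaired group will have had the same levers and pellets, and the client's question concerns the excess over that group. Counterbalancing handles side preference, while inactive pokes give us a reading of general activity.

The more serious risk is that many paired rats become goal-trackers, for whom the lever predicts food but may be a weak reward. We don't know this colony's mix. Still, an eight-second lever against a 90-second interval favours sign-tracking, and 250 pairings should be ample for it to emerge. With 24 rats per group, we have a good chance of detecting a fairly large effect, though a modest one could escape us. If the difference is small, the contacts and port entries we already log will help explain why. Selecting sign-trackers for testing would break the randomisation and misrepresent the colony.

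Could the test itself hide the effect? The lever's value will extinguish without pellets, but quiet final minutes are unlikely to erase a difference accumulated earlier, and 40 minutes gives slower rats time to discover the contingency. Removing the port takes away the main competing response. Rats explore apertures readily, and pretraining them with food would give poking its own reward history, spoiling the measure. Nor should a one-day gap cause appreciable forgetting.

We'll run the study as planned, with the 40-minute test on the day after the tenth session. The report will compare active-minus-inactive pokes between paired and unpaired rats as randomised, giving the size of the difference and its confidence interval.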